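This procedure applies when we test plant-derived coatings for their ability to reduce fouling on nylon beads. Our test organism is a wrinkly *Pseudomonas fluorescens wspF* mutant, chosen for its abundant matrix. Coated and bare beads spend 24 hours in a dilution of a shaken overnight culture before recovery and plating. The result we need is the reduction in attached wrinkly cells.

1. Raise three independent starters from wrinkly colonies, because smooth variants can spread overnight.
2. Disperse, plate and score each starter, because it may already be mixed.
3. Score smooth and wrinkly colonies from every bead, because attachment does not ensure purity. Roughly a third could be smooth, but this is uncertain, so always measure it.
4. Calculate each type's load as colonies × dilution factor × recovery volume / plated volume.
5. Report 1 − (coated wrinkly load / bare wrinkly load), with totals and starting and final smooth fractions, because pooled counts can hide a change in composition.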